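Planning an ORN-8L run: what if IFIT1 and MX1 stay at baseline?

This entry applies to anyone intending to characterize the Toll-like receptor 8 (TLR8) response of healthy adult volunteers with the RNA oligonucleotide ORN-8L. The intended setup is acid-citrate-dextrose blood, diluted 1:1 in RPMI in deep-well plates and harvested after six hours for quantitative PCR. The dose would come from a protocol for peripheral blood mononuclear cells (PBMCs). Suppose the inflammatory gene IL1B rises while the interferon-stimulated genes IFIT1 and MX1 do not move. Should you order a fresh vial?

A good vial can give this pattern. In healthy blood under these conditions, ORN-8L induces mainly IL-1/NF-κB inflammatory genes without an evident interferon signature, even though it induces interferon genes in isolated PBMCs. A PBMC protocol can therefore predict the wrong dominant response. Not every laboratory gets the same result, so establish what happens in yours before the main run.

Procedure

1. Take blood from two or three healthy donors. Keep part whole and isolate PBMCs from the rest. This pairing matters most, because it separates an inactive reagent from a response that depends on the preparation.

2. Give both preparations three doses of ORN-8L. Add medium-only wells and wells with R848, a small-molecule TLR7/8 agonist that induces interferon genes in this blood assay.

3. Measure IFIT1, MX1 and IL1B at six hours, relative to each donor's medium-only well for that preparation. Count a twofold rise as induction, and score interferon and inflammation separately.

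4. Exclude endotoxin contamination before crediting ORN-8L with any IL1B rise.

Acting on the interferon genes

If R848 fails in blood, repair the assay before reading the other wells. Recombinant IFN-α will show whether the cells can respond to interferon at all.

If ORN-8L works in blood, keep a dose that worked and proceed.

If it fails in both preparations, examine the reagent, dose and delivery. This is when a fresh vial makes sense.

If it works only in PBMCs and R848 works in blood, stop counting on ORN-8L for interferon under these blood conditions. Try PBMCs first for the main experiment. Should whole blood be essential, repeat the pilot with another anticoagulant or a later harvest before committing samples, since neither is an established remedy.

If any TLR-driven interferon response would serve your purpose, switch to the TLR7 agonist R837, or to R848 if accompanying inflammation is acceptable.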